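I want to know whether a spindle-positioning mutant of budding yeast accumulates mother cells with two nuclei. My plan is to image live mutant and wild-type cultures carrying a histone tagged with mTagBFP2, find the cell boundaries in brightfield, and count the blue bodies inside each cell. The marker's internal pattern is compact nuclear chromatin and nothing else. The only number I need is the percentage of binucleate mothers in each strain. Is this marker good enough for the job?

The blue tag makes me pause for a moment. Many mTagBFP2 fusions to internal organelle proteins can show a plasma membrane ring in live budding yeast, present in one experiment and gone in another. That would matter if I were asking whether a protein moves to the surface. I would then need the untagged parent and a matched GFP fusion, followed over several days.

But I am counting nuclei. Surface signal has no place in that measurement, and the marker labels the intended organelle and no other inside the cell. A thin outline at the edge would not look like a second mass of chromatin. My cell boundaries come from brightfield, so they don't depend on the blue image either. Whether such an outline came from the tag or from blue background, a mother with two nuclei would still score as two.

There is nothing to gain by rebuilding these strains. I'll keep the marker, take z-stacks so that I don't miss a nucleus out of focus, score coded images from independent cultures, and compare the binucleate percentages as planned.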